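A dendrite's voltage spike becomes smaller under T-type calcium channel blockers. Since that spike opens other calcium channels, their contribution should fall too. Anyone who assigns the entire drop in calcium to T-type channels is therefore probably giving them too much.

Clodronate liposomes placed in a mouse's abdominal cavity kill the macrophages there, but also drain into the blood and destroy most of those in the liver. An outcome blamed on losing the first population may owe something to the second. Both interventions reach beyond their nominal targets, and the final measurement cannot separate the losses.

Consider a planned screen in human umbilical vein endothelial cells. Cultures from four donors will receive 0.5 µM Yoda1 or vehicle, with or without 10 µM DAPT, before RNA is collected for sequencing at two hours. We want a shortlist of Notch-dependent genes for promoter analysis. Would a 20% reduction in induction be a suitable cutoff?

Membership of this list depends on sensitivity to a single agent, so genes served by any other process that it suppresses will qualify too. γ-Secretase is the nominal target, like the T-type channels or cavity macrophages. Calcium entry is the possible second casualty. Like the spike, it feeds many outputs, so the shortlist could fill with genes unrelated to Notch.

In cardiac microvascular endothelial cells, this DAPT dose reduces Yoda1-evoked entry by approximately 30%, enough to make modest transcript losses ambiguous. For umbilical vein cells that is only a suspicion, and the figure cannot serve as a correction or a replacement cutoff.

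Before sequencing, compare fura-2 responses using the screen's doses and timing. After subtracting baselines and controls without Yoda1, calculate the loss as 1 − (area with inhibitor / area with vehicle). Include the ADAM10 inhibitor GI254023X at 5 µM, confirming that it suppresses Notch1 cleavage and spares entry, as it does in cardiac cells. Then sequence that arm too, and shortlist genes whose induction falls under both inhibitors.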